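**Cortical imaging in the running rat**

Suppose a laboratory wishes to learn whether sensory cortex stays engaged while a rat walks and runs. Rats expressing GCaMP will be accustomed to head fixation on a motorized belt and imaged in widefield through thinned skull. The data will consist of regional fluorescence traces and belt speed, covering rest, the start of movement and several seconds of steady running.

The design must allow for fluorescence changes that have nothing to do with calcium. In mice imaged through cleared skull, calcium-insensitive GFP shows a fast brightening at running onset followed by a slow dimming, probably from changes in the light absorbed by blood. A similar pattern in rats would make cortex appear to engage and then shut down. Averaging more trials would not help, because the artifact is tied to running itself. For rats with thinned skull, measure it as follows.

Begin by preparing two or three rats that express GFP alone, in the same cells and regions as the indicator. Close matching matters most. Thin the skull to the same degree, use the same optics, and run the same belt speeds and bout lengths. Give these animals any drug that the main group receives, as drugs can modify the artifact.

Next, analyze every animal in the same way. Calculate ΔF/F as (F − F₀)/F₀, where F₀ is the mean fluorescence at rest just before the bout. Average around running onset for each region, and plot both groups before and after the laboratory's usual correction, including any that uses a 405 nm reference.

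Then compare the groups at onset and again during steady running. Use the GFP traces to judge relative size, since differences in brightness and background make a subtraction of group averages only approximate. Changing to a glass window would not make the late comparison unnecessary, because in mice glass largely abolishes the fast rise while the slow decline persists.

When corrected GFP is flat or much smaller than the GCaMP response at both times, retain the analysis and interpret the response as calcium. When the two are similar in size, suspend conclusions about that interval. Try first a correction calibrated on GFP rats and tested on other GFP rats, and settle any essential result by recording firing with electrodes.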